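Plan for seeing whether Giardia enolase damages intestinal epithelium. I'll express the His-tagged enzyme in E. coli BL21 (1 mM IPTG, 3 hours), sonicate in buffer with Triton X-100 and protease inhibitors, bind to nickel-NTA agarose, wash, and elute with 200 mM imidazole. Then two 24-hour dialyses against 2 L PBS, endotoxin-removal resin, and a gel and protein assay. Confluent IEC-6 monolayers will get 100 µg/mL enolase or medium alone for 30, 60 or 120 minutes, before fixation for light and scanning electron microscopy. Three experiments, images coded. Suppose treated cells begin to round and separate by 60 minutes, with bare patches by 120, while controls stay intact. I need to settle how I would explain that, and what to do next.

I would read this as enolase injuring the monolayer, with progressive loss of cell contacts and attachment, and go on to ask how.

Could something carried through the purification do it? Two dialyses would take a roughly 10 mL eluate from 200 mM imidazole to about 5 µM, and remove small inhibitors similarly. Triton dialyses poorly, but it enters at lysis and should largely leave in the column washes, before further dilution into medium. Endotoxin is depleted by the resin, and traces would be expected to trigger inflammatory signalling, not strip a confluent monolayer in two hours. BL21 is nonpathogenic, so minor host proteins are also unlikely causes, given a clean gel.

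Next I'll run a dose series, roughly 10 to 100 µg/mL, with matched PBS volumes and heat-denatured enolase to see whether the effect needs folded protein. I'll stain ZO-1 and actin, and measure LDH release and caspase-3 activation at the same times, to learn whether junctions fail first or cells detach because they are dying.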